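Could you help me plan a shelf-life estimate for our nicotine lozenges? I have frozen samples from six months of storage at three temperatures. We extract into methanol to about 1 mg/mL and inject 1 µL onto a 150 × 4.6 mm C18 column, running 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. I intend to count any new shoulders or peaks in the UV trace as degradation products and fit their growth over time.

Secure the peak shape before fitting any rates. Your nicotine is retained by a dilute chaotropic counterion, and under those conditions even 1 µL of methanol can produce distortions that come and go. Being below 0.1% of the void volume does not protect you, and you could mistake those distortions for decay.

First, increase the hexafluorophosphate to 20 mM in the aqueous component and make up extracts and standards in mobile phase. If neither change is allowed, reduce the injection to 0.5 µL. Offset any excess retention with acetonitrile or temperature.

Next, run a fresh extract about six times at your top concentration, in the solvent and volume you will really use. Its shoulders, width, tailing and area should repeat. This matters because the recommended settings have little support across column brands. If the shape wanders, compare your solvent against mobile phase at equal load, then vary volume at fixed mass.

Finally, analyze the stored lozenges. Any extra peak sharing nicotine's UV spectrum needs independent identification before it enters your shelf-life fit.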